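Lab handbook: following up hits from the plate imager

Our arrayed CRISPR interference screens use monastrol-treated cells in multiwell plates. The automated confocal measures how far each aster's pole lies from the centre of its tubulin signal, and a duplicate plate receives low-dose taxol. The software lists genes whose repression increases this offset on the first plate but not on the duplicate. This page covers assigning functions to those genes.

An off-centre aster that taxol corrects can result from losing an assembly promoter as well as an inhibitor. Automated scoring does not remove that ambiguity.

1. Label every hit "spindle microtubule dynamics, direction unknown". Filing them all as growth suppressors could invert their functions.

2. Ice repressed and control cells for one hour, rewarm, and image prometaphase spindle volumes in a fixed series starting at zero minutes. Delayed rebuilding points to a promoter, and the first sample exposes leftover polymer.

3. Assay each shortlisted protein, purified, with tubulin and GTP, both below and above the concentration at which controls assemble. The former reveals promotion and the latter inhibition. Inspect the products, because aggregates also raise turbidity.

4. Assemble 12 µM tubulin for an hour with up to 5 µM protein and no taxol, chill for 30 minutes, and spin cold. A higher pellet/(pellet + supernatant) than with buffer indicates stabilisation.

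5. Enter a function only when cellular and biochemical answers match. Record whether the offset predicted it, because this precaution rests on sparse, mixed evidence and needs checking on our platform.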